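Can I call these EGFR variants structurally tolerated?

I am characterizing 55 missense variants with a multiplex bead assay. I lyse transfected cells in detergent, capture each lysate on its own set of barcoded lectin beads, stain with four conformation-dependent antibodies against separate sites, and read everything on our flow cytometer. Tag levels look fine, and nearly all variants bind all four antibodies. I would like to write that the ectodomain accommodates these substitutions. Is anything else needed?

Your cytometer is looking at detergent-extracted receptor on lectin beads, so the antigen is presented much as it is in a lysate ELISA. That preparation may change epitope exposure or enrich a subset of molecules. Variants can look intact there while binding poorly in cells.

Run the same antibodies on fixed, permeabilized transfectants, above all including the variants that passed on beads. Titrate both assays into the linear range, aiming for wild-type cell staining above five times background. Compute 100 × (variant − mock)/(wild type − mock), set aside anything under about 40% expression, and flag variants with all four antibodies under 50%.

Then sort them into retained in both, impaired in both, and format-dependent, looking for clusters by domain. Replicate disagreements and check surface delivery or signaling, though functional loss alone does not prove misfolding.

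How often formats diverge is poorly established, and neither is ground truth, so yours may well agree. Until you check, say the variants "retained antibody binding after solubilization and bead capture."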